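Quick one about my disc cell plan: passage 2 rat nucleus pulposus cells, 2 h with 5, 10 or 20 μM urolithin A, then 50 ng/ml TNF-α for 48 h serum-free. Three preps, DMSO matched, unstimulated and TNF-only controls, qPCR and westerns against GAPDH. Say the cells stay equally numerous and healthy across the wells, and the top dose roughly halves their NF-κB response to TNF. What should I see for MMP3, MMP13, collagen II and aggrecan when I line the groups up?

You should see TNF push the cells towards matrix breakdown and urolithin A partly reverse it. Compared with unstimulated cells, the TNF-only wells should have much more MMP3 and MMP13, and less collagen II and aggrecan. NF-κB helps drive both metalloproteinases and suppress the matrix genes, so halving its response should pull all four back towards baseline.

The thing that could spoil that reading is toxicity, since 20 μM drug for two days without serum might lower MMPs simply by making cells sick. That would require fewer or less healthy cells in the treated wells, and you've specified that they are equally numerous and healthy. DMSO and serum withdrawal are shared across groups too. Sick cells would also tend to make less collagen II and aggrecan, whereas here both should recover as the MMPs fall. Toxicity doesn't explain this pattern.

So for MMP3 and MMP13, expect TNF-only to be highest, followed by 5, 10 and 20 μM, with unstimulated lowest. For collagen II and aggrecan, expect the reverse, with unstimulated highest, then 20, 10 and 5 μM, and TNF-only lowest. The westerns should broadly follow the qPCR, though protein changes may be smaller, and 5 μM may be hard to separate from TNF-only with three preps. The markers needn't shift by exactly half, but you should get a dose-dependent, partial rescue that is clearest at 20 μM.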